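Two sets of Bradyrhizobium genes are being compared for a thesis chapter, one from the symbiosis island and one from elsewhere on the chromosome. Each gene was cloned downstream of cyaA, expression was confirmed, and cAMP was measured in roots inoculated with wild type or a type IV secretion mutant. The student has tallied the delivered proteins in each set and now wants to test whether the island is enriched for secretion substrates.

Start from how a protein enters the tally. It must be a substrate, and it must remain deliverable with the reporter attached. For either gene set, therefore:

Expected hits = genes tested × true substrate fraction × chance of detecting a substrate.

The ratio of hit rates reflects enrichment only if that last term is equal between sets. Nothing here guarantees this. Despite the usual C-terminal location of secretion signals, certain substrates move efficiently only when CyaA follows them. Good expression does not exclude this, and a shared domain does not predict it. The evidence is too sparse to supply a correction factor, so the missing proteins must be sought experimentally.

Treat all current negatives in both sets as unresolved. Reclone each upstream of cyaA, without its stop codon, under the same promoter in the same vector. Confirm expression and repeat the assay with uninoculated, reporter-only and positive controls.

Count a protein once if either fusion gives reproducible, above-background cAMP that clearly declines in the mutant. Then apply Fisher's exact test to the revised counts, describing the outcome as a comparison of detected substrates.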